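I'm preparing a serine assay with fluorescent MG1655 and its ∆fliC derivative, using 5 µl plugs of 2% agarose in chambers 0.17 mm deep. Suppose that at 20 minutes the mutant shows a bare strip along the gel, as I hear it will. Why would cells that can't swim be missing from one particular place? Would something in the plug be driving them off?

Expect that strip, but don't take it for repulsion. It accompanies the inability to swim, rather than a lack of attraction to serine. The mechanism is still unsettled. Non-swimmers may fail to cross a layer of still liquid around the gel, or a thin agarose skirt may hold settling cells outside your focal plane.

Under either explanation, dividing by their density there overstates attraction. Take your baseline from MG1655 at a plug without serine and from a matched ∆tsr strain, which swims but can't detect serine, at a plug with it.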